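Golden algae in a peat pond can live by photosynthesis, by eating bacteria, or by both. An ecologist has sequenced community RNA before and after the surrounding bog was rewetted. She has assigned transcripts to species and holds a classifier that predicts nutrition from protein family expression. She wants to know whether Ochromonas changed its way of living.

A transcript enters a species bin only if it resembles the reference. For each family, therefore, observed expression is roughly true expression multiplied by the fraction recognised. A reference gap makes that fraction zero, which the classifier reads as silence. Resampling reads preserves the gap, so even a stable prediction may depend on the database.

It follows that she should bin again with a second database, keeping settings and classifier identical. She should then compare each bin's summed photosynthesis and digestion expression with its calls, reporting a predicted change only if both databases and the pathways support it. Confirmation requires feeding measurements.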